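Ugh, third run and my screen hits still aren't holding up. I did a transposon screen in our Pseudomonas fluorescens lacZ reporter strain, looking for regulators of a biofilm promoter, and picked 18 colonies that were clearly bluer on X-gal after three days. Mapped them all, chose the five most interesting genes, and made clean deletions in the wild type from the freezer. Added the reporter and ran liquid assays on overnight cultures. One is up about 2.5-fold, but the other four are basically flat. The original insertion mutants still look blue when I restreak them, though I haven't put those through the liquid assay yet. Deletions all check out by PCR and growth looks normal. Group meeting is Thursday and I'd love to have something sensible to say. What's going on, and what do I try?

My best bet is that you're measuring two different things. You screened three-day colonies but validated in overnight liquid, and many biofilm regulators only matter on a surface. The four flat genes could still be real hits.

Today, spot the five insertion mutants, five deletions and both parents with the reporter at equal OD on your screening agar, with and without X-gal. Run the usual liquid assay on the same set. At three days, scrape the spots without X-gal, resuspend thoroughly and measure beta-galactosidase per unit protein, since matrix distorts OD. Use three replicates, with your 2.5-fold hit as the positive control.

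The likely outcomes, in order, are these:

- If insertions and deletions are both up only on plates, the regulation depends on surface growth or colony age. Make the colony assay your standard.
- If only the insertions are up, the transposon may be disrupting downstream genes, driving a neighbour or leaving an active fragment. Check its position and orientation, then try complementing with the gene and its downstream partners.
- If that mismatch has no local explanation, suspect a second mutation or a difference between the screening strain and freezer stock. Rebuild the deletion in the screening parent, and sequence the original mutant if it stays flat. Spontaneous gac and wsp mutations are common in these bacteria. Also check whether the screening strain had a matrix gene deleted for easier handling, since a regulator's effect might appear only in that background.
- If colonies are bluer but enzyme activity is flat, you probably picked up differences in X-gal uptake or colony thickness. Drop those and put the other 13 hits through the colony assay.

If time is short, even a photograph of the deletions beside the insertions on X-gal will tell you a lot. Keep the spots evenly spaced, because crowding changes the colour.

On Thursday, I'd say that one of five candidates is confirmed by clean deletion, with complementation still to do, and four are being retested under the original screening conditions. That's a respectable result for a screen.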